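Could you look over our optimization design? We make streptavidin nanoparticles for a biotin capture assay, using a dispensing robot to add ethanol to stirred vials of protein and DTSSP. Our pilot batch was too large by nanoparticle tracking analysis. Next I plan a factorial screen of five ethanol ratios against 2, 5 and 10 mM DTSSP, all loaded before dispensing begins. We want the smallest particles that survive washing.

Add crosslinker timing as a factor, because your grid may exclude the best condition. DTSSP present as ethanol goes in can increase diameter with dose, possibly by tying crowded clusters together. The screen could simply select the least enlarged batch.

1. Make your reference vials with 3 mg/mL protein, no DTSSP and four volumes of ethanol.
2. Harvest these at 15,000 × g for 15 minutes, then sonicate into the starting volume of PBS.
3. Fix with 5 mM DTSSP for one hour at 4 °C, quench for 15 minutes in 30 mM Tris at pH 7.4, and wash.
4. Run your early doses alongside at 4:1, in replicate. Cut the remaining ethanol conditions to one lower and one higher ratio, since this is probably the weaker control.
5. Track all samples in identical buffer with identical settings, and assay recovered protein.

Expect the reference to be smallest, although the trend may not transfer between proteins. If its cores dissolve before fixation, find the minimum early dose that keeps them intact.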